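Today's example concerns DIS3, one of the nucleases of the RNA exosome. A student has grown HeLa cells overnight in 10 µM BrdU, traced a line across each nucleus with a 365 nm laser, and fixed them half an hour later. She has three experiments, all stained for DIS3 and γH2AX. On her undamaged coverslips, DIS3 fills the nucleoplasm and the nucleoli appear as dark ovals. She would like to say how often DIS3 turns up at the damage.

A stripe appears when protein moving through the nucleoplasm collects along the damaged track until it stands out from its surroundings. You therefore need an available pool of protein and an image in which you can see it gather.

Both can be a problem for EXOSC10, another exosome nuclease. It is so concentrated in nucleoli that real stripes get scored as negative. For that protein, we give 40 nM actinomycin D for an hour before irradiation, which preferentially inhibits RNA polymerase I and releases it into the nucleoplasm.

But remember her undamaged coverslips. DIS3 is already in the nucleoplasm, and the nucleoli are dark. The drug would add DNA intercalation and nucleolar stress without solving anything.

So she should score the images she has. She finds the γH2AX stripes in 20–30 cells per preparation, counts those that also contain DIS3, divides by the total number of γH2AX stripes and multiplies by 100. Doing that for each of her three experiments answers her question.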